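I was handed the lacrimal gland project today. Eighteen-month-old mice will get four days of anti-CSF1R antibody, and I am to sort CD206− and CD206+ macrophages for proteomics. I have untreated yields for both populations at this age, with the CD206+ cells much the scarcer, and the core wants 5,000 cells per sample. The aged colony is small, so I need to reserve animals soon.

I should budget for losing most of both populations, then pilot our regimen. One overall depletion figure could hide unequal losses. Even in submandibular gland, CD206+ sparing differs between labs, so I cannot assume it in aged lacrimal tissue.

I'll start with retentions of 0.05–0.2 as placeholders. For each population, I'll divide 7,500 cells, which includes a 1.5-fold margin, by baseline yield times retention, round up, and reserve the larger number per sample. Absolute counts per gland from a few treated and isotype mice will replace my placeholders. Either population could prove limiting.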